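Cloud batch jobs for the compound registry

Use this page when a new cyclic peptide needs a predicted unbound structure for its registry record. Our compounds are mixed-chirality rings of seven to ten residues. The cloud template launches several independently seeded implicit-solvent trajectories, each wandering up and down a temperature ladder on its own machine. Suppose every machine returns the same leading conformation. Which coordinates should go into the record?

1. Replace the identical jobs with four protocols. For these rings, changing seeds gives closer agreement than changing protocols, and all the seeds can favor one non-native conformation. Unanimous machines therefore do not prove convergence.

2. Submit two simulated tempering jobs, Amber96/OBC and Amber14SB/GBN2, since no single setup suits every ring. Set 10 μs, eight temperatures over 300–500 K, and a 6 ps exchange interval.

3. Submit two replica-exchange jobs, Amber96/OBC and Amber14SB/OBC, since the sampler alone can change the favored structure. Set eight replicas over 300–455.5 K, 1 μs apiece, and a 1 ps interval.

4. Strip the first 10% to reduce the influence of the starting geometry, then merge equal counts of 300 K frames. Each protocol tends to have its own wrong basins, and merging thins them out.

5. Align the merged frames so that overall rotation is ignored. Reduce them to backbone principal components accounting for 80% of the variance, and group them with HDBSCAN.

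6. Register the centroid of the largest group, because it lies near the native structure for most such compounds.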